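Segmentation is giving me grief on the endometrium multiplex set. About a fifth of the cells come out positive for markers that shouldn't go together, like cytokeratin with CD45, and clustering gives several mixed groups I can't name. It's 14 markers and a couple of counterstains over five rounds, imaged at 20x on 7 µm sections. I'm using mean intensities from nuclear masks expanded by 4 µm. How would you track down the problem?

My best bet is that the 4 µm expansion is collecting signal from neighbouring cells. Endometrial glands and stroma are tightly packed, and leukocytes sit within the epithelium, so masks that large readily mix cytokeratin with CD45. I'd work through a few representative fields in this order.

1. Remeasure with expansions of 0, 1, 2 and 4 µm. If double positives fall sharply as the masks shrink, it's spillover, and 1 to 2 µm will probably suit you.

2. Overlay the masks on about 50 offending cells. If outlines contain two nuclei, retune the segmentation or try StarDist or Cellpose. Cells also overlap vertically in 7 µm sections, which a 2D mask can't resolve, so cut at 4 to 5 µm next time.

3. Overlay the nuclear images from all five rounds. Double positives concentrated near folds, edges or tile seams suggest local misregistration. Use nonrigid registration and exclude cells that lift or disappear.

4. Check whether the conflicting markers share a channel in successive rounds. If the later image repeats the earlier pattern, suspect carryover. Subtract post-bleach images if you have them, and strengthen signal removal next run.

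5. Look for objects that are bright in many channels, especially red cells, and mask them out. Then check your positivity thresholds against clearly negative cells on each slide.

If mixing persists, try whole-cell segmentation with Mesmer or Cellpose using your membrane markers, followed by spillover correction such as REDSEA. Scoring the fraction of positive pixels also helps, since one bright sliver can inflate a mean.

For clustering, first assign epithelial, immune and stromal cells using a few reliable markers, then cluster within each group. Keep leftover double positives labelled as ambiguous. Many may be intraepithelial leukocytes, so deleting them would bias your immune counts.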